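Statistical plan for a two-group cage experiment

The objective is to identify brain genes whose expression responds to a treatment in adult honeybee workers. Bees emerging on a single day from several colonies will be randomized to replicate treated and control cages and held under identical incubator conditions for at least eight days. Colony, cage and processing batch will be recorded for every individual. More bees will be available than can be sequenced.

Sequencing will wait until behavioral state is known. Equal age does not ensure equal maturity, because dark cages contain varying mixtures of nurse-like and forager-like workers by day 8. Genes associated with state can outnumber those associated with microbiota treatment about tenfold, so chance imbalance can create or conceal effects.

**Classification.** A random surplus of bees will undergo cuticular hydrocarbon GC–MS. Relative abundances will be grouped by Ward's method on Euclidean distances, with hive nurses and foragers anchoring the labels. Body weights, gut weights and blind hypopharyngeal gland scores should be lower in the forager-like group. Intermediate classes are permitted.

**Selection.** We will tabulate state by cage and test it against treatment in a binomial mixed model. A treatment effect will trigger random selection. Otherwise, we will balance states, or retain only the commoner one if the other is scarce.

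**Inference.** The model is expression ~ treatment + state + batch + (1 | colony/cage). A hypergeometric test will assess overlap between treatment and state genes. Since adjustment's advantage remains inferred, unadjusted results will appear alongside.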